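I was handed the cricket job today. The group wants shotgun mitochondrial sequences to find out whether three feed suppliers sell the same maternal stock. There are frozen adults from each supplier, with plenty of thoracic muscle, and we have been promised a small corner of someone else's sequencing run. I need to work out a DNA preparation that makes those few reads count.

I cannot assume that 1,000 × g removes the nuclear DNA. In moth muscle much of it persists, leaving a subsequent 6,000 × g pellet no more mitochondrial than the original tissue. I should therefore discard an intermediate pellet and spin its supernatant at 13,000 × g. Whether crickets behave alike is unknown, so I will try 2,000, 4,000, 6,000 and 8,000 × g, comparing both pellets with homogenate by mitochondrial and single-copy nuclear qPCR. I will use whichever force gives the best final ratio and enough library DNA.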